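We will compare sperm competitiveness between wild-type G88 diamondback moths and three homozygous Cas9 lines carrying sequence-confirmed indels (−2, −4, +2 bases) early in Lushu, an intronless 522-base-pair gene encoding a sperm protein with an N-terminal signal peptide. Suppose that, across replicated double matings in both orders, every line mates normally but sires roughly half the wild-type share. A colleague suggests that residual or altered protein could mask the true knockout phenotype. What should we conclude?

Let's follow the mutant message through a cell in the testis. With no introns, it may well escape nonsense-mediated decay, so we should assume ribosomes find it. They start normally, reach the indel and slip out of frame, because none of −2, −4 or +2 is a multiple of three. They produce a short stretch of Lushu followed by unrelated sequence.

Could the cell recover something useful? It has no exon to skip. A ribosome might restart at a downstream methionine, but that product would lack the N-terminal signal peptide and stay in the cytosol, missing the secretory route that Lushu normally takes. To mask the phenotype, a substantial amount would have to arrive in the right place and work, which is very unlikely.

Could the scrambled product itself harm sperm? The −2 allele reads in one wrong frame, while −4 and +2 read in the other. We would need unrelated tails to cause the same defect, which is much less plausible than a shared loss of function.

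We should conclude that these lines are effectively nulls, and that losing Lushu roughly halves paternity share under competition in either mating order. Normal mating places the defect after copulation begins, and there is no good reason to suspect a stronger hidden phenotype.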